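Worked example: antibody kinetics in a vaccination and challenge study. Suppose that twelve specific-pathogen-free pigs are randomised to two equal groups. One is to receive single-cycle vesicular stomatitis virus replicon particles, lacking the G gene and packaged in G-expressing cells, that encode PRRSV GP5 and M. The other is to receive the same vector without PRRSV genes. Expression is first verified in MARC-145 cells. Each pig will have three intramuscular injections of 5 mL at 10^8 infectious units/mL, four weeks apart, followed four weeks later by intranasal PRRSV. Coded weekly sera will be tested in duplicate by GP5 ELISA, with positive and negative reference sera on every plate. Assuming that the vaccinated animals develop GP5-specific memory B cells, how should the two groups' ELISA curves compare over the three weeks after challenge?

Because the vector lacks G, it cannot spread beyond the cells it first enters, which raises the question of whether it supplies enough antigen to immunise a pig. Spread is not required, however. The particles carry G from the packaging cells, enter cells normally and amplify their RNA there, and each pig receives 5 × 10^8 infectious units on three occasions. More decisively, a delivery failure would leave the animals unprimed, whereas we are assuming that they have GP5-specific memory B cells. The vector has therefore done what this comparison requires.

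The vaccinated group should show a recall response. As the challenge virus replicates and supplies GP5, memory cells will rapidly become antibody-secreting cells. The ELISA signal should begin climbing at roughly one week and be well raised by two. This should happen whether the pigs start with detectable antibody or sit near background on the day of challenge, since memory can exist with little circulating antibody.

The vector-only pigs are meeting GP5 for the first time, and their immunity to VSV gives them no head start. Their curve should stay near background for the first week or two, then rise gradually, with some animals possibly still weak or negative at week three.

The vaccinated curve should thus rise earlier and more steeply, and lie above the control curve, most clearly around weeks two and three.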